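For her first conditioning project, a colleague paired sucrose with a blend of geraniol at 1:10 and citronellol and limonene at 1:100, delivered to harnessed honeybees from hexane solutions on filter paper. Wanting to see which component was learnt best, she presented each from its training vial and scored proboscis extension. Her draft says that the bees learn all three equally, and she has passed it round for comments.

The test odours came from the training vials, so nothing was weaker than 1:100. At such strengths bees may extend to any component they have learnt even slightly. The draft therefore cannot distinguish equal learning from a response ceiling, and equalising the vials at 1:100 would not fix that.

She should repeat the work with at least 30 bees per blend, presenting all components at 1:1000, then 1:100, then 1:10. Tests should be unrewarded, randomised within dilution and separated by briefly fed blend trials. Any advantage for geraniol is most likely to emerge at 1:1000. Because that expectation has a narrow basis, a pilot is sensible, along with a check that other bees can learn and discriminate each odorant there.

To attribute an advantage to concentration, she should make each component dominant in turn and include an equal-ratio blend. The advantage should move with dominance.

The revision should show proportions and exclusions alongside Cochran's Q and component-versus-blend McNemar tests at 0.0056. Even then, a nonsignificant result would not justify the word "equally".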